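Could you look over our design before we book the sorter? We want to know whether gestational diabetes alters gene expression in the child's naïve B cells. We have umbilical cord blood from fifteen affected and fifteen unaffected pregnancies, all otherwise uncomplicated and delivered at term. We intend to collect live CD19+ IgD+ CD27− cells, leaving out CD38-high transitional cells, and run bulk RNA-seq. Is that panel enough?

Yes, it is. This gate needs more scrutiny when donors have accumulated memory B cells, some of which lack CD27 and pass as naïve. Unequal numbers of them can then imitate a change in expression, and restaining for the same markers reveals nothing. Their share can approach a third in computational CITE-seq gates and shifts with disease, although fluorescence sorting appears far cleaner for reasons nobody has established. In adults, I would therefore count receptor mutations for each donor.

Your samples, however, are cord blood. Newborns have hardly any memory B cells, so neither group has an appreciable supply to contaminate the gate.

Sort as planned, with identical gates throughout. Balance the groups across sorting days and library batches, and analyse each baby as one replicate, allowing for sex and delivery mode. Leave out additional CD20, CD21 and CD24 gates, which are only computationally tested and would waste scarce cells.

Experience with gate purity varies among laboratories, so glance at immunoglobulin transcripts during routine quality control. Heavy chains should be almost entirely IgM and IgD.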